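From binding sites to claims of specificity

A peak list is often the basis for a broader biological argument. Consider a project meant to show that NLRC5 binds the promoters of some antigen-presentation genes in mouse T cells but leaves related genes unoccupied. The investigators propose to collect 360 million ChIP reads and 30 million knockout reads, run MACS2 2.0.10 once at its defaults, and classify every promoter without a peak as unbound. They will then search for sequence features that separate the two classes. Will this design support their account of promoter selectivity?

As it stands, it will not, because the unbound class may contain true targets. Under these conditions the default call on the entire library yields only about half the peaks obtained from smaller random portions of it. A search for distinguishing features would then be comparing bound promoters with a mixture of bound and unbound ones.

The classification must be checked first. Sample 30 million ChIP reads at random five times, and process each sample and the entire library with the same knockout control at q = 0.05. Locate peaks that recur across samples yet fail to appear in the full result. Because the samples share any library artifacts, establish binding at those positions with a biological replicate or ChIP-qPCR against the knockout. Weak sites can escape every call, so also examine the tracks at promoters whose lack of binding is central to the argument.

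If the full result omits recurring sites that are confirmed, assign the promoter classes from the sampled calls. Otherwise, assign them from all the reads, and then begin the sequence comparison.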